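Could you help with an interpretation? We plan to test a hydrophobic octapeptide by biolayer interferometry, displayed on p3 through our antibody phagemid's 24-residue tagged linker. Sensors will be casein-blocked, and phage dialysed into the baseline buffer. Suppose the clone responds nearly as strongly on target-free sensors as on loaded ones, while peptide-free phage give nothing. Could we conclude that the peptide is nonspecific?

Not yet. Buffer mismatch is the usual suspect, but your dialysis takes care of that.

What concerns me is that one extended version represents a very small molecule. A binding partner encounters everything attached, as well as the part you care about. Enzymologists meet this when a FLAG tag, perhaps because it is so charged, prevents ring formation in a peptide and makes a working enzyme seem dead.

Your linker could similarly get a good peptide condemned. In milk-blocked ELISA wells, a hydrophobic peptide on a long tagged linker can produce background that depends on their combination, so clean peptide-free phage don't settle it. Nobody knows the mechanism, and whether it extends to your sensors needs checking.

Reclone the same peptide with only three alanines before p3, omitting the tags and any amber codon. Run both formats and their peptide-free controls at matched virion concentrations on both sensor types. If only the target response survives shortening, keep the peptide and continue in that format.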